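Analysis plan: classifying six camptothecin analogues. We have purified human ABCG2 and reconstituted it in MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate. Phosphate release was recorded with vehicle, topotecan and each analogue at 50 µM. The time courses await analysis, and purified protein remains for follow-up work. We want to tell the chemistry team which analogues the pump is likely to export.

Analogues that lower hydrolysis will remain candidate substrates. Selecting only stimulators would miss topotecan itself, which is transported and stimulates ABCG2 in liposomes but slows it in these discs.

We will interpret rates using v = (1 − f) × v_empty + f × v_loaded, where f is the fraction cycling with drug bound. Nanodiscs accelerate the empty cycle, so a loaded cycle can become the slower one, probably because bulky cargo delays closure of the nucleotide-binding domains.

1. We will run vehicle, topotecan, the analogues, estrone-3-sulfate and the inhibitor Ko143 on one preparation. Estrone-3-sulfate should still stimulate, since the high basal rate is not a ceiling.
2. We will titrate each analogue and confirm the direction in an independent reconstitution.
3. We will repeat the measurements in proteoliposomes, reporting absolute rates alongside fold changes. A lowered disc rate can exceed a stimulated liposome rate.
4. We will assign substrate status from ATP-dependent uptake of the analogue itself.

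Evidence for the reversal covers few compounds, so molecular size will not be used to classify any analogue.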